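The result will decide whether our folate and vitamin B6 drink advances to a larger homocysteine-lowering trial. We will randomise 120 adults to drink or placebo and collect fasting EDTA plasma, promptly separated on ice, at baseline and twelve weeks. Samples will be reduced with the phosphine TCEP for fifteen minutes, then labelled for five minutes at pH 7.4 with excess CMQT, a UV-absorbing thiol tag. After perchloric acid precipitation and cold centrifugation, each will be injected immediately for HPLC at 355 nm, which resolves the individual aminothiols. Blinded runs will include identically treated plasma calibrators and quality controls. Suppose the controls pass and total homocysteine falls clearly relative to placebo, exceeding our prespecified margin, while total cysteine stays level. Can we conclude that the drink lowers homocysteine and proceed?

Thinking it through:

The drink group's plasma will carry more folate and B6 than the placebo group's, so we should consider whether either could make homocysteine read falsely low. Pyridoxal phosphate, the main circulating form of B6, is an aldehyde that can tie up aminothiols in rings, hiding the sulfur from CMQT. But even after supplementation it generally reaches only a few tenths of a micromole per litre, against roughly ten for homocysteine and 250 for cysteine. Much of it is bound to albumin, and cysteine would compete for the rest. With one molecule trapping at most one thiol, it could not produce a meaningful fall.

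The vitamins also absorb some light near 355 nm. At those concentrations, though, their signal would be tiny, and anything eluting with homocysteine would add to its peak, making the drink look less effective.

We might next wonder whether the drink shifts homocysteine between its free, disulfide and protein-bound forms. Fifteen minutes with TCEP brings these to the same free thiol, so the starting distribution should not matter. Any loss of tag through reaction with TCEP would be shared by both arms and the plasma calibrators, and the tag is in excess. A general failure of reduction or labelling should also disturb cysteine or the quality controls, and we are supposing that both hold steady.

That leaves handling and the participants themselves. Blood cells release homocysteine after collection, but prompt separation on ice limits this in both arms, while immediate injection leaves little time for the labelled product to decay. Fasting limits the effect of recent meals, and randomisation means seasonal changes and regression to the mean should affect both groups alike.

We can be confident that a clear fall beyond the prespecified margin means the drink lowers total plasma homocysteine over twelve weeks in adults like these. We should run the study as planned and, given that result, proceed to the larger trial.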